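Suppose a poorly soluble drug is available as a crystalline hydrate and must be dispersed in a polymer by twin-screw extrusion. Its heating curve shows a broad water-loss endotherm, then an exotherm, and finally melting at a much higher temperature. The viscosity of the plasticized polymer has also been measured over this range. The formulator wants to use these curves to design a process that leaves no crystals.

Ordinarily one blends the powders and heats them together, but this lets the drug change before the polymer is ready to receive it.

Let Td be the dehydration onset, Tc the recrystallization onset marked by the exotherm, and Tp the temperature needed to turn the carrier powders into a uniform melt. The drug is presumably disordered, and easiest to dissolve, for a short time between Td and Tc. If Tp exceeds Tc, any steadily rising profile closes that interval before a melt exists.

The two materials therefore need separate thermal histories. Melt polymer and plasticizer at Tp, then cool them to a measured temperature T within the dehydration range, with Td < T < Tc. The carrier must remain workable, so plasticize it to roughly 1,000–10,000 Pa·s at T. Only then add the intact hydrate from a second feeder. Because unmixed drug can recrystallize even at T, put a 90° kneading block directly after the port, and hold T through the die.

This reasoning has little experimental coverage across drugs. Test it by processing anhydrous drug identically and comparing the products under polarized light.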